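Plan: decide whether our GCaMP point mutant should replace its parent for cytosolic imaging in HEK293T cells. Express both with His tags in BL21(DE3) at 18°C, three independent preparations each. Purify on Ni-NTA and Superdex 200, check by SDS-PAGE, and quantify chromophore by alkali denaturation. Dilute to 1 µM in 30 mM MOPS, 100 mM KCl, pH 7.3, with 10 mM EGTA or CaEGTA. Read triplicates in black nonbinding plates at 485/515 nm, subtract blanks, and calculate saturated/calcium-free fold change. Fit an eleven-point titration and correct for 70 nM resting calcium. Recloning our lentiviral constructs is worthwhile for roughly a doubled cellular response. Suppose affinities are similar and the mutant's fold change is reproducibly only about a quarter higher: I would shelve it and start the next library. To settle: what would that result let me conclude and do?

Fold change divides a bright signal by a very dim one, so we should look hardest at what sets the dim one. At 485 nm we mainly excite the deprotonated chromophore, and calcium-free GCaMP is dark because little of it occupies that emitting state. As a rough illustration, moving the baseline from four percent of maximum to two percent doubles the fold change. A small shift in protonation or conformation can do that.

Could the plate assay be hiding an improvement under background? Blanks remove plate and buffer fluorescence, two purification steps should remove most fluorescent contaminants, and 10 mM EGTA overwhelms stray calcium. Concentration cancels in the ratio. We can therefore trust the quarter gain for purified protein in this buffer. Resting calcium could compress it, but the titration and 70 nM correction address that.

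The remaining difficulty is that the recloning threshold concerns cells. That correction assumes each sensor keeps its buffer baseline and calcium response in cytosol. Yet we have folded the proteins at 18°C, selected the well-behaved fraction, and measured without magnesium, crowding or binding partners. In cells at 37°C, those differences could leave some sensor partly lit or unresponsive, and a point mutation need not be affected as its parent is. A mutant that avoids a raised cellular baseline could double the response while looking only slightly better here. So could one that matures better and rises further above autofluorescence. A truly marginal mutant would give the same plate result, so this assay cannot separate those cases.

We can confidently conclude that the gain in buffer is modest. A cellular doubling is still less likely than not, but shelving now carries a real risk of discarding it. Before deciding, add one transient comparison of parent and mutant in HEK293T cells at 37°C, measuring resting, stimulated and ionomycin-saturated fluorescence. Reclone the lentiviral constructs if the response roughly doubles, and otherwise shelve the mutant.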